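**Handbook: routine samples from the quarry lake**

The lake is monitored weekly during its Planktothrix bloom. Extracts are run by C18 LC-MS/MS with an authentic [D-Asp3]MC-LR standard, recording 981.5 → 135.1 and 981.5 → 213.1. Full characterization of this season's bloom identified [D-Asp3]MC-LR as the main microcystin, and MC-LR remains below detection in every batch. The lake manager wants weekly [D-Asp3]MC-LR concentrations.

1. Look at the congener profile first. When MC-LR dominates, accompanying isomers lacking an Adda backbone methyl can coelute with minor [D-Asp3]MC-LR and inflate its signal, making fragments 539.3 and 375.2 necessary. Here MC-LR is undetected and the analyte is abundant, so that concern does not apply.
2. Quantify on 135.1 against the standard curve, because this strong ion gives good precision.
3. Verify retention time and the 213.1 ratio to confirm identity, then report the concentration as usual.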